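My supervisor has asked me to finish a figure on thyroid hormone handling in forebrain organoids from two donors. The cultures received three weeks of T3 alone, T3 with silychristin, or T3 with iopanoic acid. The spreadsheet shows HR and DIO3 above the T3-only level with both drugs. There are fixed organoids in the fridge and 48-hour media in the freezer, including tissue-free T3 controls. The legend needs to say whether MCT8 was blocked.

A rushed legend would say that silychristin failed, or that it acted on deiodinases because it resembles iopanoic acid. Neither follows. Prolonged treatment with either drug plus T3 can raise these genes, so my spreadsheet cannot establish blockade or separate the mechanisms.

What I need is in the freezer. After confirming that those samples followed a complete medium change, I will submit them for T3, 3,3′-T2 and 3′-T1 measurement. For each well, I will divide the remaining T3 by the tissue-free value and subtract the result from one. That depletion becomes my main panel, with each donor compared against its own T3-only group. A clear reduction indicates inhibition, unless the fixed organoids reveal shrinkage or extra apoptosis.

My second panel will show T2 / (T2 + T1). If silychristin lowers depletion without shifting this share, while iopanoic acid leaves mostly T2, I can write "consistent with MCT8 inhibition." I should go no further, since the interpretation rests on few compounds at high doses. The qPCR goes in as supporting data.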